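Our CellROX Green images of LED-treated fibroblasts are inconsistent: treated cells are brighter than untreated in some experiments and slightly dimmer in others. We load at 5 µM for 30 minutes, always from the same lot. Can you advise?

My best bet is that the light is acting on the dye as well as the cells. Blue light especially can both oxidize CellROX Green and bleach its product, pushing the result either way. I'd check these in order:

1. If the dye is present during LED treatment, add it immediately afterward instead. Focus in transmitted light and photograph each field once, with fixed settings.

2. The light dose or medium may vary. Fix the LED position, measure power and temperature at the dish, and use the same fresh medium, since illuminated riboflavin generates peroxide.

3. Timing and cell state may differ. Match confluence and passage, stagger dishes so each has the same delay before imaging, and alternate the imaging order.

4. The analysis may be diluting the effect. Oxidized CellROX Green binds DNA, so measure background-subtracted nuclear intensity per cell, excluding dying cells.

To tell these apart, run one experiment with sham dishes, dye loaded before illumination, dye loaded afterward, and 100 µM menadione for an hour. A weak menadione response points to staining or imaging. A large difference between loading orders suggests dye photochemistry or short-lived oxidants.

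If menadione works reliably but the LED effect still flips across three experiments, it's probably too small for this assay. Try a dose series, or the more sensitive peroxide reporter HyPer7.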